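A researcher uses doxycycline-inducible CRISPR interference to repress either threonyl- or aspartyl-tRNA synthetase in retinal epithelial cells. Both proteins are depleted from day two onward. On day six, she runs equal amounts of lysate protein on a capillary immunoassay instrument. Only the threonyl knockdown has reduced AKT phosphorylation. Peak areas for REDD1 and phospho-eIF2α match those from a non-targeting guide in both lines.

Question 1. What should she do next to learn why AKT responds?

Answer. She should measure protein synthesis directly in all three lines on day six. She gives a two-hour [³⁵S]methionine/cysteine pulse with full nutrients and serum, then counts acid-insoluble radioactivity per cell. Wells pretreated for 30 minutes with 100 µM cycloheximide provide the blank. The fraction of synthesis remaining is (repressed − blank)/(control guide − blank).

Question 2. Why are the unchanged peaks insufficient?

Answer. However precise the instrument, it measures amounts. REDD1 production and breakdown may both adjust during long repression, and translation can slow without extra eIF2α phosphorylation. One line could retain only about a third of its synthesis and the other all of it, with indistinguishable peaks.

Question 3. If synthesis has fallen, how can she test whether that explains the AKT change?

Answer. She treats control cells for four days, matching the period of depletion, with cycloheximide doses spanning the measured deficit. She refreshes drug and medium daily and repeats the series with lactimidomycin. A similar fall in phosphorylated over total AKT makes reduced translation a plausible cause. Its absence argues against general inhibition but does not prove a non-translational role.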